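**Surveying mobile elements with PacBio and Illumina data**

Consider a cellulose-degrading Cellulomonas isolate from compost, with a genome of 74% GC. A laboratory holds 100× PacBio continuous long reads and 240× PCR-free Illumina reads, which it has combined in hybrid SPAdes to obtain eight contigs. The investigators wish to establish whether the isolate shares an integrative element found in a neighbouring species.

The order in which reads are used determines what can be found. Hybrid SPAdes constructs its graph from Illumina data, and long reads from any instrument serve mainly to untangle it. GC-rich segments scarce in that graph may never reach the contigs, however tidy the assembly looks.

The remedy is to let the PacBio reads define the genome. Assemble them separately with Canu, then remove residual indels with Pilon and the short reads. Align this sequence to the hybrid, disregarding contamination and repeated contig ends. Additional segments with ordinary PacBio depth but scant Illumina depth point to library bias. Such segments also escape polishing, so their frameshifts are unreliable.

Next, search both assemblies for the element by nucleotide alignment, and map unassembled PacBio reads to the species that carries it. A claim of absence requires negative results from both the long-read assembly and the reads, ideally with reads crossing the empty site.

The problem is not universal. Reports differ, and nearly complete hybrids are attainable at 30–68% GC, so investigators should make this comparison on their own organism.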